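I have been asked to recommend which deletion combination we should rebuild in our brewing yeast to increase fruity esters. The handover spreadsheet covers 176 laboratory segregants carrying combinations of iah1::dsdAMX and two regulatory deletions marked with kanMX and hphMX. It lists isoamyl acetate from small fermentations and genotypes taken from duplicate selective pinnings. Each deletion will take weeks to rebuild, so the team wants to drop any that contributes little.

My recommendation depends on class averages, and the IAH1 classes were sorted by D-serine growth. That readout can be much less accurate than the antibiotic ones. Duplicate pins would repeat a systematic mistake, and correct parents or a 1:1 ratio would not exclude it.

With balanced alleles, random miscalls in both directions at rate e leave about 1 − 2e of the effect. If e were 0.15, I would lose nearly a third and might drop a worthwhile deletion. There is little evidence on what rate to expect, so I need ours.

I will therefore PCR all 176 fermented stocks, whether they scored resistant or sensitive. One flanking primer, one in dsdAMX and one in IAH1 will distinguish the alleles by size, with both parents and water as controls. Blank reactions get repeated, and double bands mean restreaking and a ploidy check. About 30 strains will also get PCR at the antibiotic loci.

I will tabulate conflicts by direction, plate and background, retest single colonies, and keep plate, PCR and final columns. Only resolved genotypes will go into the ranking.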